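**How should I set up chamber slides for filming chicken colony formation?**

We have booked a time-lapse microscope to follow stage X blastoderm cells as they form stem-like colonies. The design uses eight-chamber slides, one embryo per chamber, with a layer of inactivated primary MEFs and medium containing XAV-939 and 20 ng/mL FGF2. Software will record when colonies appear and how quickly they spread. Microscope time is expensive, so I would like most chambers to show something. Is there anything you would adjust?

Replace the primary MEFs with STO cells. Both are mouse fibroblasts, but they behave very differently under chicken blastoderm in this kind of medium. On MEFs you might get one useful chamber per slide and film differentiation in the rest. On STO, most chambers should be productive. Adjusting the inhibitors will not close that gap.

Here is the workflow I would use:

1. Bulk up STO in DMEM with 10% fetal bovine serum, expose it to 10 µg/mL mitomycin C for two hours, rinse well and freeze in aliquots.
2. Coat the chambers with 0.1% gelatin and thaw the feeders into them the previous day.
3. Make medium with IWR-1 as well as XAV-939, and cut FGF2 to 4 ng/mL. Your present dose reduces the cells' ability to passage. Don't add PD0325901 or CHIR-99021, as either means fewer colonies.
4. Triturate each area pellucida gently and seed it separately. One embryo normally goes into one well of a 24-well plate, so scale for your chamber area.
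5. Pause imaging for a medium change each day.
6. At two to three days, lift the colonies with Accutase for five to seven minutes and reseed on new STO in a 12-well plate.
7. Report positive embryos over total embryos seeded. Check the software's calls by eye for flat colonies, large nuclei and obvious nucleoli.
8. Use the replated cells for SSEA-1 staining, an embryoid body test for the three germ layers, and a POUV, SOX2 and NANOG comparison with uncultured blastoderm.

Run a practice slide before your booking to check attachment, feeder quality and inhibitor doses. Support for STO comes from a narrow range of conditions and MEF lots vary, so include some MEF chambers if you want to see the difference yourself. Also keep any follow-up filming early, because these cultures run out after several passages.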